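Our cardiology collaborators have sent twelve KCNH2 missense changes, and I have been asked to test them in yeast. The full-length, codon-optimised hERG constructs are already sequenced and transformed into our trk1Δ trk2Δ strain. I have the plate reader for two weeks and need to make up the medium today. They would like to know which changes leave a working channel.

The KCl concentration will decide whether I learn anything. My habit would be 1 mM, but that suits efficient uptake proteins, and healthy hERG would look as dead as any mutant. It lowers the cell's potassium requirement only modestly, probably because the negative membrane potential keeps it mostly closed. I should expect rescue around 5–10 mM.

So week one goes to unmutated hERG and empty vector, washed and tested from 0 to 100 mM in my actual medium, with close steps at 5, 7.5, 10 and 15. After four to five days at room temperature, I will compare slopes of ln(blank-corrected OD) against time. I will choose the widest reproducible gap with the vector still nearly flat, which should sit just under its growth threshold. If I had to commit today, I would use 7.5 mM.

Week two goes to the variants, both controls and a known dead allele, with 100 mM wells to check health. This rescue has not behaved consistently across labs, so I need to see it here first.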